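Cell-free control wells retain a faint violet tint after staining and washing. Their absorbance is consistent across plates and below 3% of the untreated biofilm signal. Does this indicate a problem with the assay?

No, that sounds like normal background. Crystal violet binds slightly to plastic, and a consistent blank below 3% of your untreated biofilm signal leaves plenty of range for measuring effects.

Subtract the mean of each plate's cell-free wells from its readings and carry on with the same washing procedure. If you test treatments that nearly eliminate biofilm, report values within about three standard deviations of the blank mean as below detection.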